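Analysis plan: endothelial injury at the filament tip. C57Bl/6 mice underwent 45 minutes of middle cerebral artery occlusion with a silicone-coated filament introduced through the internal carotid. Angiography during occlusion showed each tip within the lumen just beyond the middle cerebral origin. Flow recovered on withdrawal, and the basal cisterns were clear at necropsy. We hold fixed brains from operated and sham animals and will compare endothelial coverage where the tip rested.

Sample the bifurcation and adjoining arteries in the usual way, centering the block on the recorded tip position. Collection from the carotid canal is needed when searching for a perforation, because a stiff filament in this strain usually appears to leave the artery near its sharp bend just inside the skull. Here angiography placed every tip inside the vessel beyond that bend, so the site of interest is already known.

Each block will include the terminal internal carotid, the middle cerebral origin and the proximal anterior cerebral artery. Sham blocks will be trimmed to the same landmarks. We will cut transverse sections at regular intervals and stain them for CD31 in balanced batches.

An observer blinded to group will calculate coverage as the stained luminal length divided by the total luminal perimeter. Folded or oblique sections will be excluded under rules set beforehand. We will average sections within each mouse and report the difference between groups with a 95% confidence interval. Conclusions will apply to the segment where the tip rested.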